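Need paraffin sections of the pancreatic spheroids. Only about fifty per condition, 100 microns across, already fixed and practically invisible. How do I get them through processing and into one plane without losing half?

Pre-embed them in a small agarose or HistoGel plug. Use BSA-coated tubes and wide-bore tips throughout, since most losses come from sticking to plastic.

Tint the spheroids briefly with haematoxylin, rinse, and spin at 100 g for two minutes. Transfer them in about 10 µl to a warm, flat mould, add 50 µl of molten 2% low-melting agarose, and keep it warm for five minutes while they settle. Nudge them together under a dissecting microscope, let it just set, then top up and chill.

Ink the top, wrap in biopsy paper, and run a short processing cycle. Embed spheroid side down.

Collect serial 4 to 5 µm sections as soon as you touch agarose, because the whole layer lasts only about twenty sections. Check unstained slides to pick the best.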